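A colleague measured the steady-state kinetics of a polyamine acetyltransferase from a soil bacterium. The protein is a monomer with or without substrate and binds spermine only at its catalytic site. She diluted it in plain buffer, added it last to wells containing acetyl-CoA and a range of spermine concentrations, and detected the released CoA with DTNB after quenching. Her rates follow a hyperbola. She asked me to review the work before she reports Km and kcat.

Her procedure is appropriate, and she can go ahead with the ordinary fit.

Adding buffer-diluted enzyme last is a concern with SpeG, which also binds polyamine at an allosteric site between subunits. Binding there orders a loop and alters oligomerization, which may prime the enzyme. SpeG is therefore best diluted and pre-incubated with polyamine, then started with acetyl-CoA, or its efficiency may be greatly understated. Her protein stays monomeric and binds spermine only where catalysis occurs. It has no such site to fill, so there is no reason to repeat the work with that handling.

She should subtract matched enzyme-free blanks, convert absorbance to CoA with thiol standards, and divide by the reaction time. As with any stopped assay, she should confirm that substrate consumption stayed around 10% or less, particularly in the wells with the least spermine. She can then fit v = Vmax·S/(Km + S), where S is spermine concentration, and divide Vmax by the enzyme concentration to obtain kcat. Her methods should give the temperature, acetyl-CoA concentration, and order of addition.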